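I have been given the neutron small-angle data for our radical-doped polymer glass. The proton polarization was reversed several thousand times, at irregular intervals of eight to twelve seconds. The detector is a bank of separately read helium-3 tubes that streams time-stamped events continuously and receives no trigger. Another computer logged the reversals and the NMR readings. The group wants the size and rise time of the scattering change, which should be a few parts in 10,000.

With a change this small, I first ask whether the detector could produce something that repeats with the reversals. That can happen when a multiwire detector is read in frames triggered by the cycle. Its response can vary with frame number, and the modulation of any leaked beam spreads along the wires into low Q. Removing the mean leaves all that in place, so an identically framed blank has to be subtracted.

But this acquisition has no hardware frames. The tubes run continuously, and their electronics never learn when a reversal occurs. The intervals are irregular, so a periodic readout ripple cannot stay in step either. There are also no shared wires to carry a bright spot's modulation across the image. The cause is absent, and I do not need a cycled blank to correct for it. The usual reduction will do.

First, I will align the event timestamps with the reversal log and assign each neutron a delay since the latest reversal, keeping the two directions separate.

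Second, I will bin the first eight seconds after each reversal, since every interval covers that span. I will join the two directions into one cycle of M bins and divide each bin by its total counting time.

Third, I will mask the beamstop region, average radially and calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, where the brackets mean the average over the M bins. This removes the static scattering from the polymer, cell and cryostat. I will carry the counting errors through.

Fourth, I will fit Z with the local polarization model, using the logged reversal history. I will include polarization-dependent incoherent scattering and constrain the bulk polarization with the NMR readings.

Last, I will inspect the residuals against Q and delay. If they look like counting noise, I will report the amplitude and rise time with their fitted uncertainties.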